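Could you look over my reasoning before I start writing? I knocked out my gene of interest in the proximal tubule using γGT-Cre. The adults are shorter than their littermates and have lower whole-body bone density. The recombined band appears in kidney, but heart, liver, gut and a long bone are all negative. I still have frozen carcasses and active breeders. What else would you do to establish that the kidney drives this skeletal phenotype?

Go back to those carcasses for the backbone. This driver can recombine there even when a long bone shows nothing. Limbs and spine develop from different cell populations, and a brief embryonic pulse of Cre in one leaves a lifelong deletion that the other never records. Both your measurements include the spine.

Radiograph mutants and controls before cutting, however straight they look, and count wedged or fused vertebrae. Then repeat your PCR on lumbosacral spine from several animals, with muscle to screen for germline deletion. Meanwhile, check newborn litters for curly tails, since focal defects present at birth suggest a developmental cause.

Should the spine be positive, stop treating length and whole-body density as clean renal readouts. Measure the excision-negative limb bones and relate them to circulating minerals and hormones. A kidney effect may well coexist with a local one.

The evidence here is limited, and deletion may be harmless in cells that never use your gene. You can check by locating the cells with a reporter, examining their expression, and seeing whether another proximal tubule driver reproduces the phenotype.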